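Look at Bacillus subtilis half an hour after adding mycophenolic acid, and you might decide that it provokes no stress response. The compound CCCP has produced a clear signal by then. But mycophenolic acid needs hours, probably because it acts indirectly. One case's timing cannot tell you when another's silence becomes meaningful.

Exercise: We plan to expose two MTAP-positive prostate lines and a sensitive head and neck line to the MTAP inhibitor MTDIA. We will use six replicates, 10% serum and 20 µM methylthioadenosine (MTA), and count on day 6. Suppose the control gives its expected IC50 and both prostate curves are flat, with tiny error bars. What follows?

Solution: Everything is scored once, at a time known to suit only the control. That line corresponds to CCCP, and the prostate lines may correspond to the slower stimulus. Small error bars cannot distinguish delay from resistance, so rejecting these lines could discard sensitive cells. Their status is unresolved.

Such lines can have nanomolar IC50s by day 12, possibly because they compensate at first by making more MTAP. Repeat with doses from about 1 nM upward and 0, 10 and 20 µM MTA, since too little MTA can also conceal sensitivity. Replace medium and compounds every 48 hours, and replate every four days. On days 4, 8 and 12, divide counts by the matching MTA-only counts, correcting for discarded cells. Extend if the IC50 is falling, and exclude a line only if it never responds.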